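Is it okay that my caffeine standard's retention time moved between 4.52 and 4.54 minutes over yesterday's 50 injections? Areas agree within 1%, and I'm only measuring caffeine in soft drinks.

Yes, that's fine. A spread of 0.02 minutes is about 0.4% of the retention time, which is normal over 50 injections and easily explained by small changes in temperature or mobile phase mixing. Typical suitability limits are around 1% RSD for retention time and 2% for area, so you're comfortably within both and can use yesterday's results.

Keep the method as it is. An identification window of about 0.1 minutes either side of 4.53 is reasonable, provided no neighboring peak falls inside it, and a check standard every 10 to 20 samples will document that the run stayed stable.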